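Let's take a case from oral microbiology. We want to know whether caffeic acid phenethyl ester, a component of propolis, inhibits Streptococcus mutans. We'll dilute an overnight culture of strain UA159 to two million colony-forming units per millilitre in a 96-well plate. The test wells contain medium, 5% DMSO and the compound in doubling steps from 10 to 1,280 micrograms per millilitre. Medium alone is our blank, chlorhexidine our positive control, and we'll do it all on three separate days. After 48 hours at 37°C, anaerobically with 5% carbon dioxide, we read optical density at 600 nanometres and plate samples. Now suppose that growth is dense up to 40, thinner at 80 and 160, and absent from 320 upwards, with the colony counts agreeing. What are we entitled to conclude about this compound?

Broth microdilution works best with soluble, stable drugs that add no turbidity. Caffeic acid phenethyl ester is hydrophobic and may precipitate at the higher concentrations, which a medium-only blank would not correct. Precipitate, however, would raise optical density and conceal inhibition, and the colony counts independently confirm the decline. Limited solubility or hydrolysis over 48 hours could make the active concentration lower than stated, but would not create the inhibition.

The solvent also deserves thought, since 5% DMSO can stress bacteria and no vehicle control is listed. Yet the wells at 10 to 40 micrograms per millilitre contain the same DMSO and grow densely. Solvent alone therefore cannot explain the graded loss of growth, although it might modestly shift the endpoint.

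The compound thus inhibits S. mutans UA159 in a concentration-dependent manner, with partial inhibition at 80 and 160 and a minimum inhibitory concentration of 320 micrograms per millilitre, expressed as the nominal concentration in this medium with 5% DMSO at 48 hours. Calling it bactericidal additionally requires counts showing at least a 99.9% fall from the inoculum, to 2,000 colony-forming units per millilitre or fewer.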